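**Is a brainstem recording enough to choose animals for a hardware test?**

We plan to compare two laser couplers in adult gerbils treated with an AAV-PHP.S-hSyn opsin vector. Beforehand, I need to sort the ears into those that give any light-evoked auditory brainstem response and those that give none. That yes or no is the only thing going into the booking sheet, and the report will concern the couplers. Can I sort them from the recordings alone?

Yes, the recording measures exactly what you want to know.

Extra work becomes necessary when someone wants to call such a response neuron-specific. In gerbils, hSyn fails to keep at least one AAV-PHP.S vector out of inner hair cells. They express it after adult delivery, and most do so in ears injected neonatally. Anyone attributing a response solely to neurons therefore needs to count total and labelled inner hair cells, since neither the promoter nor a bright ganglion settles the matter.

Your sheet records only whether light produces a response. An ear earns a yes whichever cells carry the opsin, so hair cell counts could not move it to the other column. An ordinary screen will do:

1. Anaesthetise the animal under your approved protocol, keep it warm, and place your usual recording, reference and ground electrodes.
2. Measure the output at the fibre tip, then position the fibre in the same way for every ear. Use one coupler throughout the screen.
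3. Present pulses at increasing intensities within your normal safe range, keeping duration, rate and number of averages fixed.
4. Collect two independent averages at each intensity so that you can see whether the peaks repeat.
5. Record with the laser firing but the light path blocked to reveal electrical pickup. Use light settings that evoke nothing in ears without opsin.
6. Apply a criterion chosen in advance, such as a repeatable waveform clearly above the prestimulus noise and absent from the blocked trace.
7. Before entering a no, check the electrodes and fibre position and repeat the highest intensity.

Enter each ear as responsive or unresponsive to light, and book the responsive ones for the coupler test.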